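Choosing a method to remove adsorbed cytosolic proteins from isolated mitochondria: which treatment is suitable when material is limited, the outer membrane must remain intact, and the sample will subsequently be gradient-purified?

Use a brief isotonic salt wash. It releases electrostatically bound proteins, spares the outer membrane and costs little material.

Gently resuspend the crude pellet in 0.5 to 1 mL of 150 mM KCl, 10 mM HEPES and 1 mM EGTA, pH 7.4. Leave it on ice for 10 minutes, spin at 10,000 × g for 10 minutes, and resuspend in gradient buffer. Using one low-binding tube throughout limits losses.

- If contamination persists and surface proteins are expendable, try 25 µg/mL trypsin for 15 minutes on ice, then a tenfold excess of soybean trypsin inhibitor. Pilot this first and keep the lower gradient fractions, because shaving can make intact mitochondria band denser, probably by releasing attached light membranes.
- Avoid carbonate, detergents and hypotonic washes, which open membranes.

Check by blotting that a cytosolic marker falls while intermembrane space adenylate kinase stays in the pellet.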